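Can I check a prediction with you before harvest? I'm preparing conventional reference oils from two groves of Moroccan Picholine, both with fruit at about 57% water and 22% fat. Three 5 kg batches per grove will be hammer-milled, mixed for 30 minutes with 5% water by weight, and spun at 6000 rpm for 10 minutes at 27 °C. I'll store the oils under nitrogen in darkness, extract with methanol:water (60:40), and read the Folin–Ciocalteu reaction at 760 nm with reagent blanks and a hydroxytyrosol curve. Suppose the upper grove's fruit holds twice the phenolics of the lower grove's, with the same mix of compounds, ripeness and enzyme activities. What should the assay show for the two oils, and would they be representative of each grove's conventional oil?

I'll start with the added water, because olive phenolics mostly prefer water to oil. Each 5 kg batch already holds about 2.85 kg of water against 1.1 kg of fat, and you add 0.25 kg. That enlarges the aqueous phase by about 9%, so simple partitioning would lower the oil's phenolics by roughly 8% at most. Both groves would lose the same fraction, and a small water addition is normal in conventional processing.

Milling and mixing also admit air and release enzymes, which both form the oil-soluble secoiridoids and oxidise some of them. With matching compounds, ripeness and enzyme activities, I'd expect similar fractional transfer. Enzyme saturation could bend the proportionality somewhat, but I see no reason for it to erase a twofold difference. Spinning at 27 °C is gentle, and nitrogen and darkness limit later losses.

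Then I consider the assay. Methanol:water recovers the polar phenolics while leaving most tocopherols and pigments in the oil. Folin reagent responds to other reductants and unequally to different phenols, but little sugar or ascorbate enters separated oil, and the same phenolic mix gives the same response factor.

So I'd expect the upper grove's oil to read about twice the lower grove's, in mg hydroxytyrosol equivalents per kg, provided both extracts fall within the standard curve. Both oils will contain only a small fraction of the fruit's phenolics, as is normal. They should be representative conventional references at laboratory scale, although a particular commercial mill could give different absolute values.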